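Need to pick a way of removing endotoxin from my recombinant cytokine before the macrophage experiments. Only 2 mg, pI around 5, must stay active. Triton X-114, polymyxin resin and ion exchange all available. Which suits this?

I'd use Triton X-114 phase separation, provided your cytokine is an ordinary soluble one. At pI 5, both protein and endotoxin bind an anion exchanger at neutral pH, and polymyxin resin can cost you a fair share of 2 mg. Triton usually preserves activity, but try 100 to 200 µg first and keep some untreated material for comparison.

1. Start at 0.5 to 1 mg/mL in endotoxin-free PBS, using pyrogen-free plastics throughout.
2. Add Triton X-114 to 1% and mix gently for 30 minutes at 4 °C.
3. Warm to 37 °C for 5 to 10 minutes, until cloudy.
4. Spin at about 16,000 g for 10 minutes at 25 °C or above, since a cold rotor lets the phases remix.
5. Take the upper aqueous layer, staying well clear of the oily droplet, and repeat the extraction once or twice.
6. Remove residual detergent with Bio-Beads SM-2 washed in endotoxin-free buffer, as traces can damage macrophages and dialysis removes it poorly.
7. Filter through a low-binding 0.2 µm membrane and measure protein by BCA, because Triton absorbs at 280 nm.

Check endotoxin by LAL or recombinant factor C, including a spike recovery control since detergent can mask it. Aim for below 0.1 EU/µg and below about 0.01 EU/mL in the culture. Compare dose responses before and after treatment to confirm activity.

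If the pilot loses activity, the warm step may be responsible, since mild detergents lower the melting temperature of some proteins, though not all. Check by repeating it at 25 to 30 °C, where the phases still separate. If you still lose activity, or lose protein to the detergent, switch to a small polymyxin column, with 0.15 to 0.5 M NaCl to limit protein binding. Ion exchange is attractive if your cytokine tolerates pH 4, where you can bind it to a cation exchanger and wash the endotoxin through, but it may precipitate on crossing its pI.

On the macrophages, include a buffer blank taken through the whole procedure to reveal detergent effects. If you have TLR4 inhibitor TAK-242, a response that survives it, while an LPS control is blocked, is good evidence that endotoxin isn't responsible.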